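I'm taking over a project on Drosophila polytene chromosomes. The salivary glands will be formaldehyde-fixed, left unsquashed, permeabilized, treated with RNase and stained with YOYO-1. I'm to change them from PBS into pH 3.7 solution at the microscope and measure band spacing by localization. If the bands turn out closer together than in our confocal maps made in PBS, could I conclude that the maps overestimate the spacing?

I would be changing two things between measurements, the instrument and the liquid, and changing the liquid very fast. A disagreement between methods can mean that the object itself has altered. Having fixed it doesn't exclude that.

I know that fixed human nuclei contract by roughly 40% in volume within ten minutes of a jump to about pH 3.6, even with hardly any salt present. With no established mechanism, I can't say that fly chromosomes will follow, or by how much. But contraction would bring my bands together, and I might then "correct" perfectly good maps. So that result alone wouldn't support the conclusion.

The deciding check is to use one instrument on one chromosome. I'll add an acid-tolerant label in another colour and take confocal stacks before and after the change, measuring between the same identifiable bands. Alongside, I'll try acidifying over hours, since that largely spares human nuclei and gives better localization data. Those glands get sealed in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase for three to five hours, with pH followed in a duplicate. I'll compare localization spacings with the maps only for a treatment that leaves the paired confocal distances essentially unchanged.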